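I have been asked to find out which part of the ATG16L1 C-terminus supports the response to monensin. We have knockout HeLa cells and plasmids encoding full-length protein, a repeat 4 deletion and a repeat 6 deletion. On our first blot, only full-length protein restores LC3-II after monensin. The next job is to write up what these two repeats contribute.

The seven WD40 repeats close into one propeller, and losing one does more damage than losing them all. I should expect either deletion to nearly abolish canonical lipidation too. A broken propeller can even prevent FIP200 binding while that binding site remains. My blank lanes therefore cannot assign a role to either repeat.

I will use K490A to separate the pathways, since it impairs single-membrane lipidation while sparing the Torin1 response. I need stable, expression-matched lines, with knockout, full-length and whole-domain deletion controls.

I will collect Torin1 samples at 0, 1, 3, 6, 12 and 24 hours, calculating flux as loading-normalized LC3-II with bafilomycin minus that without. If the repeat mutants fall below the whole-domain deletion, I will suspect interference from the remnant.

Even that deletion control may respond hours late and degrade little protein at rest, so I will also compare untreated lines by azidohomoalanine pulse-chase. The evidence is thin, and some labs find whole-domain removal largely harmless. I need to check its behavior in our cells before writing anything.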